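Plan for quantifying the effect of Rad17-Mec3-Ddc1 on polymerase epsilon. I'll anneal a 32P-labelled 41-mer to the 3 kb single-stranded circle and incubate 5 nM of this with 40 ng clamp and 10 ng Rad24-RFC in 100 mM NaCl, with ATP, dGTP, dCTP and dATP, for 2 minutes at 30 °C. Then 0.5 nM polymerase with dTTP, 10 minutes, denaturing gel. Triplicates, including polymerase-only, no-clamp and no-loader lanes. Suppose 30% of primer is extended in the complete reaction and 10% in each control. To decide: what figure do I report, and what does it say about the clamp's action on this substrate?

The obvious reading is threefold stimulation, from 10% to 30% of primer extended, or from 0.5 to 1.5 nM product in 10 minutes. Neither clamp nor loader helps alone, which is what I'd expect if the clamp must be loaded to act.

The primed circle does have both a 3′ and a 5′ junction, and Rad24-RFC can load at the 5′ one. A clamp placed there could slide across the 41 bp duplex, only about 14 nm, and meet the polymerase. That would undo a claim that loading occurs at the 3′ junction. However, I'm asking whether the clamp stimulates extension on this substrate, and either route gives real stimulation with the same measured ratio. The entry site can remain unspecified without weakening that answer.

The straightforward reading holds. I'll report a threefold increase in primer extension, with the standard deviation from the triplicates, and state that Rad17-Mec3-Ddc1 stimulates polymerase epsilon on this primed circle in a Rad24-RFC-dependent manner.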